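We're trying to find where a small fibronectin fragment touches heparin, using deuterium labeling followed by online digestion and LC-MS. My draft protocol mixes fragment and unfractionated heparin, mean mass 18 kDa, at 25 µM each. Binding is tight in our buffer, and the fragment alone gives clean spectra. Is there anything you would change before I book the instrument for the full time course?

Your mixture has one full-length chain per protein. That sounds modest, but such chains gather several proteins and can cause blanket protection and peptide loss even at 1:1. Titrate from protein excess: pilot 25 µM fragment with 0.09 mg/mL heparin (five proteins per chain), 0.225 mg/mL (two per chain) and none. Include a 15-second label, since a local footprint may fade later. Book the time course with the lowest dose that reproducibly protects discrete regions and preserves coverage. Not every laboratory sees this problem, so let your deuterated pilot decide.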